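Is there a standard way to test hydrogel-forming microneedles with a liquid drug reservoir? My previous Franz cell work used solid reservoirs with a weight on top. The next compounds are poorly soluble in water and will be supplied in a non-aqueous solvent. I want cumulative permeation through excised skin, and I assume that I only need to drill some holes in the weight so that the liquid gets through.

A drilled weight admits liquid but holds the array unreliably. Needles that emerge before absorbing water from the skin stay unswollen, leaving empty receivers that make a compound look impermeable.

Build this stack from the bottom: receiver, skin, a thin spacer surrounding the inserted array, a rigid open grid, and the donor chamber. Clamp it together, then flood the donor. The grid prevents lifting, and the spacer accommodates swelling. Start with a 0.5 mm spacer, but as the evidence is sparse, check in a pilot that the needles swell and remain seated.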